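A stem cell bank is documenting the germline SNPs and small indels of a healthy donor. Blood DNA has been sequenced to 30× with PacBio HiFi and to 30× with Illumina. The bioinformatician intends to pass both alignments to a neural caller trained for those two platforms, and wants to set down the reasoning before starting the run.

Each read reports a true allele plus its platform's errors. Extra reads therefore help when their information outweighs their noise. Shallow R9.4.1 Nanopore reads often misreport repeat lengths, so they can degrade adequate Illumina calls. These long reads, however, are HiFi at 30×. Being accurate and deep, they converge on the true allele, and Illumina contributes independent support for indels. It follows that the combined run should proceed as planned. Outcomes vary across labs, so confirm during routine validation on a held-out truth sample that (1 − joint F1)/(1 − best single-platform F1) is below one.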